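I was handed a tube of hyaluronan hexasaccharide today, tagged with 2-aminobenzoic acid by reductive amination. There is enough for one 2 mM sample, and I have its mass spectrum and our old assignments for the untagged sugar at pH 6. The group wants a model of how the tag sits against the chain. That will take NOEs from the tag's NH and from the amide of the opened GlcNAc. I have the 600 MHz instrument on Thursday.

My instinct is to compromise near pH 8, but generic exchange rates are a poor guide here. The aniline NH probably still exchanges by protonation there, while the sugar amide can survive above 9. Their rates match at pH = [pKw + log10(kA/kB)]/2, with kA for the aniline's acid catalysis and kB for the amide's base catalysis. Guessing each tenfold wrong could cost me a whole unit.

So my leading candidate is pH 9.4. That value rests on one tetrasaccharide, so I will record 1D spectra from pH 6 to 10 in 95% H2O and 5% D2O, at my NOESY temperature, stepping finely above 8.5. I will follow both linker protons and acquire where the weaker looks best, cooling if necessary.

I then need proton and carbon shifts there and at pH 6. If they differ substantially, my model may describe only the alkaline form. Residues matching our old assignments can keep their known conformations, but I will fit the opened ring as an ensemble from its own NOEs and three-bond couplings.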